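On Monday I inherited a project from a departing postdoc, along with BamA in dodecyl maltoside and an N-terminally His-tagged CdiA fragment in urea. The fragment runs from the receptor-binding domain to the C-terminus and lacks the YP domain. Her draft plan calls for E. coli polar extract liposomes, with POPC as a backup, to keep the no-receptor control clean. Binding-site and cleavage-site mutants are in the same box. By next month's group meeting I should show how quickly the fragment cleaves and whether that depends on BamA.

Her plan would probably give me a clean control and an equally blank experiment. Extract has a good record in BamA-catalysed barrel folding, but this fragment appears to bind BamA and enter the bilayer on its own, so that record is no guide. POPC will not rescue it, because unsaturated PC is also unproductive. I need a saturated PC with chains of 10 to 14 carbons, and DMPC is the best of them. Its thickness resembles that of the outer membrane, though that explanation is unproven.

Her concern about background costs me little. Empty DMPC should cleave around a tenth of the fragment, whereas BamA should bring that to well over half in four hours.

For the vesicles, I will combine 200 µl of 10 µM BamA, in Tris-buffered saline at pH 8 with 0.03% dodecyl maltoside, and 40 µl of sonicated aqueous DMPC at 20 mg/ml. That is about 600 lipids per protein. A second tube will omit BamA. Both get five minutes on ice, then 8 ml of detergent-free buffer and another 30 minutes in the cold. After two hours at about 250,000 × g, I will take up each pellet in 200 µl and sonicate just until it turns translucent.

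Reactions will contain about 2.5 µM BamA, or the equivalent empty vesicles, and 1 µM fragment straight from the urea stock. I will use a block set to 25 °C, since the bench could drift below DMPC's melting point near 24 °C. Samples at 0, 30, 60, 120 and 240 minutes go on an anti-His blot, and I will plot cleaved/(cleaved + uncleaved).

I expect the binding mutant to sit near background and the cleavage-site mutant to give one intact band. Should the wild type disappoint, I will check carbonate-washed pellets, where most of it ought to be within half an hour. My slide will note that these membranes contain no lipopolysaccharide.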